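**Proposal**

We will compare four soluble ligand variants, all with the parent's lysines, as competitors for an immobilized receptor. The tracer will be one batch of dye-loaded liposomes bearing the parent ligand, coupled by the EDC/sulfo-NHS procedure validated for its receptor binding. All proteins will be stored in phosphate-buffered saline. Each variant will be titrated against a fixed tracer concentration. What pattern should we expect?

**Review**

The usual concern with this chemistry is competition from buffer amines, but phosphate-buffered saline contains none.

Comparing variants in an assay built on a conjugate raises another question, since joining anything to a protein can impede its contacts. A triple HA tag, for instance, cripples the human TRPM2 channel despite normal delivery to the cell surface. With liposomes, variants sharing every lysine can give falsely weak signals, probably because they couple in different amounts or orientations.

That requires the variants themselves to be coupled. Here they remain in solution, and the only attached protein is a validated one, identical in every well. Expect fluorescence to fall as competitor rises, with tighter binders acting at lower concentrations. Couple the parent directly as proposed, fit the competition curves, and rank the variants by the concentration that halves the specific signal.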